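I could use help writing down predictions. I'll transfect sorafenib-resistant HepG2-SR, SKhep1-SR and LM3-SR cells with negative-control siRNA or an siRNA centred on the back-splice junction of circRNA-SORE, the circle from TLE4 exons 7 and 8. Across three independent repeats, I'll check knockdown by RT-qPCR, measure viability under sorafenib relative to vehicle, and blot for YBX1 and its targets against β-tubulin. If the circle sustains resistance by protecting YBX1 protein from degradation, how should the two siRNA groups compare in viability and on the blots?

If the circle shields YBX1 from degradation, removing it should shorten the protein's half-life and lower its steady-state level. Expression of the genes that YBX1 promotes should then fall, and the cells should lose some of their protection against sorafenib.

One thing to consider is whether the siRNA would also silence linear TLE4, which contains the same exons. That would require substantial pairing with the linear message. However, the end of exon 8 is joined to the start of exon 7 only in the circle. An siRNA centred there matches only about ten consecutive bases at either site in the linear RNA, too little for efficient Argonaute cleavage. Cutting the mature circle also leaves the host gene's transcription intact. Linear TLE4 should therefore stay essentially unchanged, and I would not alter the prediction on its account.

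Your RT-qPCR should show a clear fall in circRNA-SORE. Because viability is normalised to each group's own vehicle control, a difference will reflect drug sensitivity beyond any effect on basal growth. Its size may vary between lines with knockdown efficiency and dependence on YBX1.

In all three resistant lines, predict lower relative viability under sorafenib with the junction siRNA than with the control siRNA, meaning at least partial resensitisation. On the blots, predict weaker bands for YBX1 and its positively regulated targets in the knockdown group, with β-tubulin unchanged.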